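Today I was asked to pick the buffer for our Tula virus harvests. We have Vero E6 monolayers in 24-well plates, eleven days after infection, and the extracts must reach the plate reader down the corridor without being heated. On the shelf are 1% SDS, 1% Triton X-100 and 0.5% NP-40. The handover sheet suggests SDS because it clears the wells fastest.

I cannot rank these for safety by harshness. Hantavirus-infected cells can stay infectious through half an hour of unheated SDS, and Triton is unreliable too. My candidate is 30 minutes in NP-40, although support for it is thin. Testing virus stock would not settle this, so I will lyse our fullest infected wells, filter out the detergent, and give survivors at least 7–9 days on fresh cells. Provided my saline and spiked controls grow, immunostained plaque assays of the supernatants decide it. Any positive means rejection, and release needs biosafety approval.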